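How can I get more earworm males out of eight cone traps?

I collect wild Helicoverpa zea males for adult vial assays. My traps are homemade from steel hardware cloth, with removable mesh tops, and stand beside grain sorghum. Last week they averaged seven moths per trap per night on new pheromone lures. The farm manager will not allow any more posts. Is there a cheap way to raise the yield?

Most people would reach for extra lure or a bigger cone. Neither addresses how poorly bare steel mesh stands out from sorghum. Males seem to use vision along with odor even at night, probably responding to brightness against the leaves. I would make the traps brighter.

1. Cover the outside of both cone and top with white cheesecloth. This is the step that matters most. Yellow also works well, but avoid green, gray and black.
2. Tie the two pieces on separately so the top still lifts off. Leave the entrance and funnel unobstructed, and keep the weave and layer count uniform.
3. Suspend the lure in the middle of the entrance, with the trap clear of foliage. An entrance 1 to 1.5 meters high is customary, though it is not a proven optimum.
4. Change the cloth when it gets dingy. To choose among fabrics, photograph them together in the same light and rank them in grayscale. This only approximates a moth's view.
5. At first, cover just four traps, and arrange four blocks with one covered and one bare trap in each. Use identical lures and exchange positions every night, completing several rotations.
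6. Calculate share = trap catch / block total for each night. This allows for swings in moth numbers. Equally good traps would average a share of one half. Look at the raw counts too, because a share based on a few moths means little.
7. Record how many moths are alive, since your assays need healthy ones.

The improvement could be under half again or as much as severalfold. Nobody knows why it varies so widely, so plan on the low end. The evidence is limited to short periods in corn and sorghum, and an isolated trap may gain a different amount. If the farm bases spraying on your counts, its thresholds will need recalibrating for the covered traps.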